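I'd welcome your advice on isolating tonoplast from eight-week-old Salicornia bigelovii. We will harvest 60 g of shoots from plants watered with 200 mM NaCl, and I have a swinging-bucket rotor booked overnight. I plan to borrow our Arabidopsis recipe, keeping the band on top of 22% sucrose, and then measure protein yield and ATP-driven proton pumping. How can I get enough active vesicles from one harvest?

The change that matters most is to replace the 22% step with a continuous gradient. On overnight sucrose gradients, S. bigelovii shoot tonoplast settles at an estimated 1.12 g/mL, corresponding to 26–31% sucrose. Your step is about 1.09 g/mL, so much of the membrane you want could pass through it and be thrown away.

1. Measure the osmolality of sap pressed from your shoots, and bring the homogenization buffer to that value with sucrose.
2. Homogenize on ice, filter, remove debris at low speed and pellet the microsomes at 100,000 × g.
3. Resuspend them gently in a small volume of buffer light enough to sit on 20% sucrose. Skip carbonate washes and urea, because pumping requires sealed vesicles with working enzymes.
4. Load the suspension on a continuous 20–45% sucrose gradient. Centrifuge for 14 hours at 100,000 × g and 4°C.
5. Take twelve fractions of 2 mL each, and determine their densities by refractometry.
6. Immunoblot every fraction for V-ATPase to find the tonoplast, H⁺-ATPase to find plasma membrane and PsbA to find thylakoids. Keep the signals within the linear range.
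7. Calculate the V-ATPase in each fraction as band signal × fraction volume ÷ volume loaded. Divide by the sum over all fractions to get its share. Lanes loaded with equal protein show only enrichment until you make this correction.
8. Plot those shares beside the two contaminant profiles. Expect a distinct tonoplast profile with some overlap, since the fractions will be enriched rather than pure.
9. Pool the fractions spanning your measured V-ATPase peak, dilute and pellet them, and resuspend the vesicles in assay buffer for the pumping measurements.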